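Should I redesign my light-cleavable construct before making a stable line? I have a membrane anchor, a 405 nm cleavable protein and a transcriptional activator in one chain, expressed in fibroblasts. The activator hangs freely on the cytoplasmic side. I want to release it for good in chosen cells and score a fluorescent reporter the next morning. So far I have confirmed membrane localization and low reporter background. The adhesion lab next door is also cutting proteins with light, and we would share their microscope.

Keep your design. The time to worry about a PhoCl-type insert is when it sits in a protein that carries force and you need that connection gone within seconds to minutes. It is tempting to expect the load to pull the fragments apart at once, but that is unreliable, and turning up the violet light can damage cells. If your neighbors are doing that with talin, they should consider the noncovalent AsLOV2-Zdk2 pair, preferably V416L, with weak 458 nm pulses.

Your activator hangs free, so you have no mechanical linkage to interrupt, and an overnight readout leaves hours for the fragments to separate. You also want permanent release, which backbone cleavage provides. A reversible pair would recapture the activator after the light went off.

Go ahead with an ordinary 405 nm dose series. Include unlit cells to measure leak and an identically illuminated noncleavable construct to reveal effects of the light itself. Check viability and reporter signal the next morning, then use the lowest dose that gives clear induction.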